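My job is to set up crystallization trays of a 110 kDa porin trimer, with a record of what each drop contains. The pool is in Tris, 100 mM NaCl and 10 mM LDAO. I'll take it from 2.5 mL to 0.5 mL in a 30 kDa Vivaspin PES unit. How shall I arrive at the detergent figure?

The trimer is far above the cutoff, so leakage of protein doesn't concern me. The weaker point is that I need a number for something micellar after ultrafiltration. Such material doesn't reliably sort by the membrane's stated size, and there is no settled explanation.

LDAO micelles are small, so I could easily write down an unchanged 10 mM. I would then be about fourfold low, and anyone using my record would set up different drops.

Retention has to be looked up for the device and starting concentration, since micelle mass won't supply it. This unit passes LDAO at 0.5 mM, but at 10 mM its retention factor is about 0.75. I'll use final = initial × [1 + factor × (fold concentration − 1)], which gives about 40 mM free LDAO. I'll check that by spinning the same buffer fivefold and assaying it. Bound detergent comes on top, and plentiful protein may raise retention, so I'll also measure the actual concentrate by proton NMR if its signals can be resolved.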